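A nanoparticle chemist naturally assumes that the iron in a magnetic fluid belongs to its particles. Yet warm citric acid, added as a stabiliser, can etch much of it into complexes and fragments. An iron assay counts these too, overstating particle mass.

Likewise, titrating plastic beads loaded with quantum dots overstates the sites available for attaching molecules. The dots probably block some sites, while their coating adds acid groups that only protons can reach. Both assays count a wider class than the one wanted.

Exercise.

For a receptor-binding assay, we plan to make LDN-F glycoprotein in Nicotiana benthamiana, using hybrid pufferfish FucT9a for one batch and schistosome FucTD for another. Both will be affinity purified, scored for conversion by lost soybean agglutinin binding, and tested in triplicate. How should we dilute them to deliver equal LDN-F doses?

Solution. Lost binding, like total iron or titrated acid, covers a wider class: GalNAc may be masked or absent. FucTD gives mostly LDN-F, whereas FucT9a gives less, with substantial fucosylated terminal GlcNAc. Matching lectin scores would underdose the FucT9a batch.

Base the dilutions on mass spectra. Release glycans with PNGase A, and record spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. The side product survives, 203 Da below LDN-F. Divide LDN-F intensity by total glycan intensity after digestion, and use that share to match doses approximately. List fucosylated GlcNAc separately, since it could also bind a fucose-recognising receptor.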